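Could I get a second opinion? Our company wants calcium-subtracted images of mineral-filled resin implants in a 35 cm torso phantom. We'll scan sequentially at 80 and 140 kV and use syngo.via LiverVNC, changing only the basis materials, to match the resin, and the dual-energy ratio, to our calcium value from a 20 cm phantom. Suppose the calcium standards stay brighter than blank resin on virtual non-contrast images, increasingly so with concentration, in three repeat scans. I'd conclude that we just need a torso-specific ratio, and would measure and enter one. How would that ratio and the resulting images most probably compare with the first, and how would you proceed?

A residual that grows with concentration means calcium is being undersubtracted, and three repeats make noise unlikely. A wrong resin baseline would mainly produce an offset, while motion between scans is negligible in a stationary phantom. In a simple decomposition, this pattern means the ratio being applied exceeds the true calcium slope of 80 kV against 140 kV values.

The tempting explanation is that the torso hardens the beams and lowers that slope. However, both beams harden, and the broad 140 kV spectrum shifts considerably. Calcium contrast falls in both images, so much of the change cancels in the ratio. Without a tin filter, I expect only a small size effect, and its direction need not be downward.

Next I have to ask whether the number entered is the number applied. LiverVNC is built for iodine and includes a size-dependent beam hardening correction for it. Changing only the basis materials and ratio would leave that correction at its existing setting. Calcium could then be processed with an adjustment meant for iodine, and with a calcium ratio near 1.5, an effective error of just 0.05 leaves roughly a tenth of its 140 kV contrast behind. Remeasuring the slope on the source images would not capture an adjustment made afterwards.

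I therefore expect the torso ratio to be close to the first, and the new images to show much the same residual brightness. I am moderately confident of this, and less sure of the software's contribution, since settings vary by version.

I would switch off the iodine beam hardening correction and reprocess the existing scans with the slope measured relative to blank resin in the torso. As a check, I would calculate the subtraction directly from the same 80 and 140 kV regions. If that flattens the standards while LiverVNC does not, I would generate the images by the direct calculation.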